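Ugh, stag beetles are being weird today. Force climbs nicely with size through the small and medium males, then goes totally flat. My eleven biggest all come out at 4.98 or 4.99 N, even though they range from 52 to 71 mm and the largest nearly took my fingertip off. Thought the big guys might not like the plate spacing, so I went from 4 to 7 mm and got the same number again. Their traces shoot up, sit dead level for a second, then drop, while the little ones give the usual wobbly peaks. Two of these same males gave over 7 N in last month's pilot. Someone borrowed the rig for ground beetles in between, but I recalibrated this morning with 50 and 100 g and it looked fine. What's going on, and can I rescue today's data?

Your recording is almost certainly clipping at about 5 N. Calibrating with 100 g only tests to 0.98 N, so it would miss this. The likely causes, in order, are:

1. The amplifier gain was turned up for the ground beetles. Recalibrating corrects the scale but leaves the lower ceiling, so restore your pilot gain.
2. The input range or a software limit was narrowed. Compare today's settings with the pilot file and widen it.
3. An overload stop was moved or a smaller sensor fitted. Check the clearance and label, and ask the borrower what changed.

Before changing anything, load the bite point with 200, 400, 600 and 1,000 g. The last two should both read about 4.99 N. If lowering the gain or widening the range separates them, the limit is electronic. Otherwise, inspect the stop and sensor. Then recalibrate to around 15 N, capacity permitting.

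Males whose bites all stayed below the ceiling are fine, provided that test is linear up to it. Clipped peaks can't be reconstructed, so retest every male that hit the ceiling, including any mediums, after a day's rest at the original 4 mm spacing. If you can't, treat them as right-censored at 4.98 N in a censored regression, since using them as true maxima would flatten your slope.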